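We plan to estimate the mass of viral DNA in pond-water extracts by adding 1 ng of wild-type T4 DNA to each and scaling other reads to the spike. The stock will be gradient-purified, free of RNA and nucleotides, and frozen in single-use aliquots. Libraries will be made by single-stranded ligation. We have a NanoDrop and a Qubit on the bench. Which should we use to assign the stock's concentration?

Your standard differs chemically from the material used to calibrate one of those instruments. Any method that needs a particular interaction with its target can miss forms in which that interaction is weak. Spectroscopists face something similar when a molecular intermediate goes unseen, possibly because their light pulse cannot eject an electron from that state.

Qubit depends on a dye binding DNA, and T4's cytosines are hydroxymethylated and glucosylated, which probably interferes. An understated stock means an oversized spike. Every pond virus would then look scarcer than it is, and replicates would agree on the wrong answer.

The under-reading appears to be about threefold, so a nominal 1 ng could be nearer 3 ng. Don't count on the library to remove the surplus. Multiple displacement amplification loses T4 severely, but ligation recovers it well enough to give roughly two to three and a half times its Qubit-based share.

Use the NanoDrop on the clean, concentrated stock, then dilute to 1 ng. Because absorbance is imperfect and some library penalty may remain, sequence an absorbance-balanced mixture of T4 and ordinary DNA before reporting absolute masses.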